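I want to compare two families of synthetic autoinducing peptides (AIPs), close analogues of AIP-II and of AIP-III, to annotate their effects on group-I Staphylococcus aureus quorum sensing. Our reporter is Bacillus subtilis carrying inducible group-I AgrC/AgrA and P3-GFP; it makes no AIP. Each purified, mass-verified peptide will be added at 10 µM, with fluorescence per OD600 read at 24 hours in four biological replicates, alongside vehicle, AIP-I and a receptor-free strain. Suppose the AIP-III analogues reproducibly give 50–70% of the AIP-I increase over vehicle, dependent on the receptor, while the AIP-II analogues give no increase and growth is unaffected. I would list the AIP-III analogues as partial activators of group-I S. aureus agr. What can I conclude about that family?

The controls address the obvious artefacts. Receptor dependence argues against peptide fluorescence or direct stimulation of P3, and unchanged growth makes distortion by OD600 unlikely. The inactive AIP-II analogues also argue against a general response to added peptide. I would accept that the AIP-III preparations activate AgrC-I in this reporter.

The proposed annotation, however, concerns S. aureus. Peptides that partially activate its agr system could certainly give 50–70% here, but could peptides that inhibit it give the same result? The reporter makes no AIP, so any ligand with some efficacy can only raise the signal. Group-I S. aureus makes its own AIP-I, and a weaker agonist that displaces it lowers signalling. This is a concrete possibility for this family, because natural AIP-III inhibits group-I agr.

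The size of the response might seem reassuring, since a ligand with 60% efficacy should sustain considerable activity even after displacing AIP-I. Yet 60% of the fluorescence need not mean 60% efficacy. Induced AgrC and AgrA may amplify feeble receptor activation, and GFP accumulated over 24 hours may narrow the gap to an AIP-I response that has reached its ceiling. Conversely, a single concentration cannot exclude a full agonist of low potency. The same reading could therefore come from a peptide that promotes native quorum sensing or one that strongly suppresses it, and none of the controls separates them. The silent AIP-II analogues could likewise be either inert or antagonistic.

I would record the AIP-III analogues as giving submaximal, receptor-dependent activation at 10 µM in an AIP-free B. subtilis reporter, and withhold the S. aureus label. To assign one, titrate both families against vehicle in an AIP-producing group-I S. aureus strain, following RNAIII or P3 activity through the period when agr normally switches on. Earlier or greater induction would support activation, whereas delayed or reduced induction, which I consider more likely, would identify them as inhibitors in that organism.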